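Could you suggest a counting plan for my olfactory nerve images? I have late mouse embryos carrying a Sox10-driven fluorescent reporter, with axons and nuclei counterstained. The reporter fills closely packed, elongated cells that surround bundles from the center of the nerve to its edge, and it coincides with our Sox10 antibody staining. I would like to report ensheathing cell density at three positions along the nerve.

You can count directly from your reporter. The case that calls for another marker is the larval Xenopus olfactory nerve. There, sox10-GFP shows a handful of round, mainly surface cells of unknown identity even after anti-GFP staining, while vimentin reveals some 300 fusiform cells around the bundles. Experience varies among labs, so anyone using those tadpoles should compare the two labels themselves. Your labeled cells already wrap bundles at every depth and match endogenous Sox10, so that concern does not apply.

1. Define anterior, middle, and posterior regions using the same landmarks in every embryo.
2. Acquire stacks with consistent settings, sampling both the center and the edge.
3. Count each nucleus within a reporter-positive cell once, following it through adjacent planes. Overlapping processes make cell outlines harder to count reliably.
4. Divide each count by the volume of nerve sampled.
5. Summarize the densities by position, treating each embryo as one replicate.

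Include a cross-section and your existing antibody overlay in the figure so readers can see what you counted.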